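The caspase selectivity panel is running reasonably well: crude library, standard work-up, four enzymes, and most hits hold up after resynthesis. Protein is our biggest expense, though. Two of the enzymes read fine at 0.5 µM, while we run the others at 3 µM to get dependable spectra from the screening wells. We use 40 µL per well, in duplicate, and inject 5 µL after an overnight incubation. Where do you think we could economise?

I'd start with the two enzymes at 3 µM, which account for about 86% of your protein on a molar basis. Needing that much in screening wells may reflect suppression by the crude mixture, so run each at 0.5, 1 and 3 µM, both in clean buffer and with a worked-up blank reaction. If your work-up uses hydroxylamine, also test that alone and an unquenched blank overnight. It costs some proteins their signal even when close relatives tolerate it, though caspases may be unaffected.

If hydroxylamine is responsible, omit it, provided the unquenched blank leaves the enzymes mostly unmodified. Treat all four alike to compare selectivity, include reagent-only wells, reject multiple labelling and keep confirming hits purified.

Otherwise, if they read well when clean, residual reagents are probably co-eluting with them. Try a longer wash to waste, a shallower gradient or a better work-up. If they are weak either way, look for detergent such as CHAPS in the stocks, and optimise the source and deconvolution for the large subunit, which carries the catalytic cysteine. If the signal only fades overnight, try low-binding plates or a shorter incubation. Getting both to 1 µM would cut total consumption by more than half.

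The easiest immediate saving is volume, since you inject only an eighth of each well. Try 15 to 20 µL in well-sealed, conical-bottomed plates, checking needle depth and overnight evaporation with buffer first.

Since your hits generally hold up, I'd also screen in single wells and repeat only hits and borderline results across all four enzymes. Reanalyse one replicate from your existing data to see what you would have missed. Halving both volume and replication saves nearly 75% even if the concentrations must stay, but check that a few known hits keep their selectivity before switching.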